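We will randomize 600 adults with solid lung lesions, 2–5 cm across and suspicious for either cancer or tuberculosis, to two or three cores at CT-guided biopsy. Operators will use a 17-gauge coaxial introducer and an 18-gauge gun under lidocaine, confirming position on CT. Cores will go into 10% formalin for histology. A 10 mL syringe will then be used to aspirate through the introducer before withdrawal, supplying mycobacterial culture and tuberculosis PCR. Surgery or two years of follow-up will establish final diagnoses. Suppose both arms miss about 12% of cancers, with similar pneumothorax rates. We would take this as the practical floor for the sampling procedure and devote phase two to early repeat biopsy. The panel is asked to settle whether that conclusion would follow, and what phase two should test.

Equal miss rates would suggest that a third core adds little, but I should check how firmly. Assuming half the patients have cancer, there are 150 cancers per arm, and the 95% interval on the difference is about seven percentage points either way. A useful gain could hide there, although even perfect equality would not establish a floor.

Could the 12% be an artifact? Surgery or two years of follow-up should expose most solid cancers, and randomization should balance lesion difficulty. Gross targeting failure should be uncommon with CT confirmation in lesions this large. Similar pneumothorax rates are expected with one pleural puncture in each arm and say nothing about sensitivity.

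What remains is how little separates the arms. Both take cores through one introducer position and diagnose cancer by histology alone. If two cores contain necrosis, fibrosis or inflammation beside the tumor, a third may well contain the same. The comparison cannot measure a limitation that both arms share.

The procedure also collects a second kind of specimen that nobody examines for cancer. The aspirate goes entirely to microbiology, yet suction after cutting can collect loose cells from along the core tracks, including friable tumor that survives poorly as a core. Cytology and core histology can each detect cancers the other misses. So the 12% describes core histology, and some missed cancers may already be in the syringe. I cannot say how many, because the aspirate comes from the same neighborhood and may be mostly blood. Still, examining it needs no further puncture, whereas repeat biopsy brings delay and another chance of pneumothorax. Repositioning the introducer might also help, but it adds manipulation before the existing material has been fully used.

I am confident the floor conclusion would not follow, and less sure how much cytology will recover. Phase two should test adding aspirate cytology with a cell block, comparing cores alone with cores plus cytology in the same patients against final diagnosis, while unresolved cases still receive clinically indicated repeat biopsy. I would reserve an unfixed portion for culture and PCR first, and have cytology read blind to histology so that added detections and false positives are counted fairly.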